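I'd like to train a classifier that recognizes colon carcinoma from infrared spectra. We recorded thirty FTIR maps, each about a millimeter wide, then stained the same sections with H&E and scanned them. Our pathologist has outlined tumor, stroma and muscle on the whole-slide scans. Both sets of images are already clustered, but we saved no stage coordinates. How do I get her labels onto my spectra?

Correct labels depend on locating each map first. Plain mutual information ignores what clusters mean, so tissue lying on glass counts as agreement and draws maps toward background, even when background has its own class.

Mark background in both images, using raw integrated absorbance and near-white stain pixels. At matched pixel size, maximize restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

MI includes background, b is the fraction of pixels empty in both images, and m is the fraction empty in exactly one. Use α = 0.25 and one logarithm base, dropping the last term when b = 0. This gently penalizes tissue–background pairs while tissue clusters pair freely. Check that crypts overlap before transferring labels.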